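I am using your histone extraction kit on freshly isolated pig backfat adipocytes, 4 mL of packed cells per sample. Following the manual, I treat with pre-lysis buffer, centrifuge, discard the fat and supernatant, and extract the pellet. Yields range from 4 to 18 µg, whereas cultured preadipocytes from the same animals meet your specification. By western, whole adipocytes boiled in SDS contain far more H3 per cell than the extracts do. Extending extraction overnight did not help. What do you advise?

You are most likely discarding the nuclei with the fat. Adipocyte nuclei lie pressed against the lipid droplet and float with it after gentle lysis, especially when pig fat stiffens on ice. Longer extraction cannot recover them.

I would skip pre-lysis and extract whole cells in acid, which dissolves histones and precipitates most other proteins:

1. Wash the cells warm, with 10 mM sodium butyrate if studying acetylation, and drain.
2. Add room temperature 0.33 M sulfuric acid, trying one cell volume, and Dounce for five strokes.
3. Spin at 250 g for 10 minutes and remove only the oil.
4. Resuspend the pellet in its supernatant and rotate in a clean tube for two hours at 4 °C.
5. Clear at 100,000 g for an hour at 4 °C, or validate a slower spin. Precipitate the supernatant overnight on ice with 25% TCA and wash with cold acetone.

This method is for human adipocytes, so try a split sample first. If you need nuclei, Dounce for 15 to 20 strokes in two to three volumes of room temperature pre-lysis buffer with protease inhibitors, checking release with DAPI. Spin at 1,000 g for 10 minutes, rehomogenize the fat and respin. Wash the pooled pellets twice cold and extract in 100 to 200 µL of lysis buffer for an hour on ice. If nuclei still float, grind the cells under liquid nitrogen first.

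To locate kit losses, boil equal proportions of each fraction in SDS and blot for H3. Signal in the fat confirms trapped nuclei, signal in the supernatant calls for gentler homogenization or a harder spin, and signal in the extracted pellet calls for better washing and resuspension.

Judge recovery per cell, since 4 mL may contain only 5 to 15 million adipocytes, or roughly 25 to 80 µg of histone.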